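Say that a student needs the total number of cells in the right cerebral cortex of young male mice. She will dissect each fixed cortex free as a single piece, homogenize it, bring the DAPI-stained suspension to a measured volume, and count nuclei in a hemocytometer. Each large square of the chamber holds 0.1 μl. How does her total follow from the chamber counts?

Let the dissected cortex contain N cells, taking one nucleus per cell. Homogenization disperses these nuclei through a volume V, in milliliters. After thorough mixing, their concentration is N / V everywhere in the tube, however unevenly the cells were arranged in the tissue.

One large square holds 0.0001 ml. If the sample is diluted by a factor d before loading, the expected count per square is:

m = (N / V) × 0.0001 / d

Rearranging, and using the observed mean count for m, gives:

N = m × d × 10,000 × V

Would another factor be needed? That question arises when mouse cortex is sectioned and divided into areas, whose summed counts fall below the count for the intact opposite cortex. This student homogenizes the cortex in one piece, so her measurement is already the whole-cortex count, and no sectioning term enters the equation.

She should average several squares from well-mixed samples, set d to 1 if she loads them undiluted, and report N for each mouse as calculated.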